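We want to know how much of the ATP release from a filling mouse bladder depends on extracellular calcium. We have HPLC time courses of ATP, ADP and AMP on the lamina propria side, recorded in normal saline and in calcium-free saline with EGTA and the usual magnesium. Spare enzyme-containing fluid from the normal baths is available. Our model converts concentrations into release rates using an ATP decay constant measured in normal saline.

Measured ATP reflects both release and destruction. At low substrate concentrations, with release rate R,

d[ATP]/dt = R − (a + b)[ATP]

d[ADP]/dt = a[ATP] − c[ADP],

where a describes ATP-to-ADP conversion, b direct cleavage to AMP, and c ADP hydrolysis. Hence R = d[ATP]/dt + (a + b)[ATP].

Sharing constants between buffers seems reasonable because NTPDase1 works with magnesium. In this soluble mixture, however, calcium chelation can raise a while driving c toward zero. Faster destruction then masquerades as reduced release, and ADP piles up.

Each buffer therefore needs its own constants. Concentrate the spare fluid on 10 kDa filters and wash each portion twice with its test saline, controls included. Incubate with 2 µM etheno-ATP or, separately, etheno-ADP at 37°C, alongside enzyme-free blanks. Quench samples in cold pH 4 buffer over an hour, sampling densely at first. The negative slopes of ln(fraction remaining) against time give a + b and c, respectively. Scale these to the bath's enzyme concentration and recalculate R.

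Other laboratories report mixed results, so trust your measured directions. Tissue-bound enzymes also remove ATP and need their own measurement.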